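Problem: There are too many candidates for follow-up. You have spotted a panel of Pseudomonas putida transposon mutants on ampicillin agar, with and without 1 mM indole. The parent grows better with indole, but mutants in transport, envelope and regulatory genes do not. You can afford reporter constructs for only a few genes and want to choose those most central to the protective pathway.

Such lists arise because a screen at one concentration collects both mutants that cannot be protected and mutants that need a different amount of indole. Ranking them by their defect at 1 mM could spend your constructs on genes that only alter the effective dose.

Sort the candidates before cloning. Find an ampicillin dose giving similarly strong inhibition in each strain. Cross it, and an antibiotic-free control, with 0, 0.1, 0.25, 0.5 and 1 mM indole. Box concentrations separately and count at 24 hours. Plot log10 of the fraction surviving ampicillin at each concentration, minus the same value without indole. For nonresponders, try 0.05 mM, 2 mM if tolerated, and adjacent antibiotic doses. Retest isolated survivors after growth without either compound.

Give priority to mutants whose curves stay flat across tolerated doses and recover on complementation. Lower peaks suggest contributing genes, while shifted peaks suggest genes affecting the dose needed. Neither class is strictly required. Support for shifts is qualitative and mainly from Pseudomonas aeruginosa, so classify each mutant by its measured curve.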